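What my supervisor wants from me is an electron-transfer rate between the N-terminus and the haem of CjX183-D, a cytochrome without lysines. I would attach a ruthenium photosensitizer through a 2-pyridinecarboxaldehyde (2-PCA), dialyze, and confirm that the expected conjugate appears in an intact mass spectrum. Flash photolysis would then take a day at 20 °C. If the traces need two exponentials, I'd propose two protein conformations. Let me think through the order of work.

Two rates could also come from two differently placed sensitizers. With 2-PCAs, something like a quarter to two-thirds of this cytochrome remains doubly labeled after dialysis, so finding the expected peak doesn't establish a single product. Where the second label sits is unresolved.

I need the whole distribution of intact masses after 24 hours of dialysis at 4 °C, including species 18 Da above each dehydrated adduct. I also need it after another day of dialysis at 20 °C, to see what lasts through photolysis.

If doubles survive the cold dialysis, I'll change the attachment chemistry. An oxazoline and 2-ethynylbenzaldehyde each label CjX183-D only once, so I'd put ruthenium versions through the same counts.

Even one label needs locating before I assign a rate to a pathway. I'll try digestion and tandem mass spectrometry, although the covalently attached haem can defeat mapping. My fallback is to react and dialyze protein fully blocked at the N-terminus alone. Labeling would reveal another site, while none would point to the terminus. I'll fit kinetics only from a singly labeled preparation with a supported position.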